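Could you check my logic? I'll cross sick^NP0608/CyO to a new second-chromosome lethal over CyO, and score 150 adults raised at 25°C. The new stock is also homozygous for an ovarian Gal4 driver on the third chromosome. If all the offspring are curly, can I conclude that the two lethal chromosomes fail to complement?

A driver riding along in a cross can contribute a mutation of its own, and the resulting deaths get blamed on something else. For example, 109-30-Gal4 is an insertion in *sickie* (*sick*), and behaves as a mutant chromosome. Over sick^NP0608, it gives about no adults instead of a third.

To remove just the straight-winged class in that way, however, the insertion must be on the chromosome opposite the lethal allele. Yours is on the third, and every offspring gets one copy, including the surviving curly flies that carry sick^NP0608. What distinguishes the missing class is having both lethal second chromosomes. Read an all-curly result in the ordinary way, as their failure to complement.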